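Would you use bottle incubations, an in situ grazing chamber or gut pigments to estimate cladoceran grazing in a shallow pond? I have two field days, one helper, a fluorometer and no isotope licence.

I'd use bottle incubations, suspended in the pond and read as chlorophyll loss. They give a clearance rate with the equipment you have.

Screen pond water through roughly 100 µm mesh, mix it well and fill 500 mL bottles. Take three initial samples, then run four bottles without added animals and four at each of two densities, perhaps 10 and 30 Daphnia-sized animals, or several times that for Bosmina. Darken the bottles, incubate for four to six hours and invert them hourly, aiming for a 20 to 30% decline. Preserve the animals for counting and measuring.

Clearance per animal is ln(final control chlorophyll/final grazed chlorophyll) multiplied by volume, divided by animal number and time. Multiply by pond abundance for community grazing. Have your helper take whole-column tube samples from both open water and vegetation, since patchiness may be your largest error.

Use day one to find a workable density and day two to replicate, including a run after dusk if possible. Extracted chlorophyll is more reliable than live fluorescence, and filtered pond water provides the blank for live readings.

A chamber disturbs animals less, but its short exposures normally need labelled food, and substitute beads can bias feeding. Gut pigments are better for comparing many sites or times, though pigment breakdown and uncertain gut passage make absolute rates shaky.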